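A protein modeller would naturally assume that a force field, the set of rules governing simulated atoms, is superior if it wins in run after run. Yet repeated runs of one protein omit the differences between proteins, which can outweigh the winning margin.

Psychologists can be similarly misled when testing attention to whole shapes versus details. Scores from two halves of a session agree well, but predict next week's score poorly, probably because both halves reflect the same temporary state. In each case, the repeats leave a major source of variation untouched.

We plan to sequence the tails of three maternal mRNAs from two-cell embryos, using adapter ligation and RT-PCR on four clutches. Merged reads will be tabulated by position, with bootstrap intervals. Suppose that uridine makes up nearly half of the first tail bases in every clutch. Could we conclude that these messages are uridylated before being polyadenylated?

Four clutches prepared one way resemble several runs of one protein, or two halves of one session. Here, though, the untouched factor is the library method, so more animals or more days won't help. Ligation-PCR can give just this pattern when other methods find little junction uridine, for reasons still unknown. The uridine could be real, but the proposed pathway could also rest on a large overestimate.

1. Prepare ribodepleted RNA-seq libraries from the same stage. Reanalysed reads cannot exclude method bias, and Sanger clones share the ligation and PCR.
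2. Collect a few dozen junction reads per transcript, checking the boundary against the genome.
3. Compare the occurrence, frequency and position of uridine.
4. If these agree, look for U followed by A within single reads before proposing an order. Otherwise, report a possibly technical amplicon observation, without a mechanism.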